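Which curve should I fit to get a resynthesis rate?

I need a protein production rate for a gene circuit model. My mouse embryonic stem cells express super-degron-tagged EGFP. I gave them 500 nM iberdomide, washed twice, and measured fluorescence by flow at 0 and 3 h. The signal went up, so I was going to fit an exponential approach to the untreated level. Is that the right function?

Don't fit a steadily rising curve to that run. Following 0.1–1 μM iberdomide, the 3 h gain reverses by 6 h, second wash or not, so your estimate would not represent production alone. Repeat with 10 nM, which clears the reporter nearly as rapidly even with ordinary mouse cereblon. Collect several points before 3 h for the rate, plus 3, 6 and 24 h, all normalized to washed vehicle cells. Fit only if the later values hold, and leave the plateau free, because it will probably be near 70% of baseline.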